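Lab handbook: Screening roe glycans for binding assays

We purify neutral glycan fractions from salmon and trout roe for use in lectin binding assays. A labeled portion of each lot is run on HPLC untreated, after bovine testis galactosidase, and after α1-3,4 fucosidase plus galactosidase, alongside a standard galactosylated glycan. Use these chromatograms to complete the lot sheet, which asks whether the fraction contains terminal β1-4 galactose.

Shifts arise only when an enzyme can release a sugar. In zebrafish eggs, terminal galactose bound β1-4 to galactose escapes the bovine enzyme and prevents fucose removal. Other roe needs checking.

1. Mark stationary peaks "resistant, unresolved," because our standard lacks this ending and cannot validate a negative.
2. Count hexoses by LC-MS, because any beyond three mannoses and one galactose per antenna may be caps.
3. Verify candidates by NMR, because extra mannose weighs the same.
4. Write "absent" only after excluding terminal β1-4 galactose from every peak, since one capped component makes the lot positive.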